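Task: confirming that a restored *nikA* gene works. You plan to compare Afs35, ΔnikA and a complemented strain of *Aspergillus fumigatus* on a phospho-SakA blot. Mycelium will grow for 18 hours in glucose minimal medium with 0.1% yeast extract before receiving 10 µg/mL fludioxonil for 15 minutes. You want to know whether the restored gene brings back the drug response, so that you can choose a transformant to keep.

Likely trouble: a failed complementation can look successful, because phosphorylation visibly rises at 10 µg/mL even in ΔnikA.

Fix: treat all three strains with vehicle, 0.1, 1 and 10 µg/mL, comparing each with its own vehicle. By eye, the deletion strain responds only at the top dose, though its high baseline could mask small increases. Measure *catA* RNA too, which wild type induces at both lower doses and ΔnikA does not. Keep a transformant that regains the response at lower doses where wild type responds and the deletion strain stays quiet.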